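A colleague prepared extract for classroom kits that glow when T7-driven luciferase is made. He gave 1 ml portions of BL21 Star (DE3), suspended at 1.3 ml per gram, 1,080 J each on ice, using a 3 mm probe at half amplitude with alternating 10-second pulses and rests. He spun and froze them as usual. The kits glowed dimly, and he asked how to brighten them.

Most people would add more plasmid, trusting that this strain needs no further processing. That trust is justified near 540 J/ml, but he used double, which lowers extract activity. At his dose, he should incubate the clarified extract at 37°C for an hour and spin again before freezing. This run-off step helps even with T7 expression. How much it restores is uncertain, so he should compare luciferase output from treated and untreated halves. For future kits, he should choose energy and incubation together, with 540 J/ml and direct freezing the likeliest winner.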